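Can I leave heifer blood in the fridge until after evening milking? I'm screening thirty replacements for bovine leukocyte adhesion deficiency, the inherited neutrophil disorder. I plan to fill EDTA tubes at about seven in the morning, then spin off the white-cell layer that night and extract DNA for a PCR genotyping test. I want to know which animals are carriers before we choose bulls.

Your readout is a DNA genotype, so the neutrophils do not have to be alive. A day's refrigeration matters when you isolate them to measure viability or oxidative burst. Both are reduced by six hours in chilled heifer blood, which is why that work should start within three. An inherited variant stays the same whether a cell is healthy or dying, and EDTA blood refrigerated for a day gives perfectly good DNA for PCR. Leave the tubes in the fridge, extract after milking and run your normal genotyping controls.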